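When several things feed one number, calling it by one name makes that thing look too plentiful. Count fertilised coral eggs in a container open to outside sperm, and you may think you've counted crosses between colonies. But some corals fertilise themselves, and sealed controls can miss it, possibly because it happens hours later.

Or centrifuge a mild detergent extract of mitochondria and call the sediment aggregates. Part of it can be shaken loose by ultrasound, possibly because it was only incompletely dissolved membrane. The mechanisms differ, but the bookkeeping error is shared.

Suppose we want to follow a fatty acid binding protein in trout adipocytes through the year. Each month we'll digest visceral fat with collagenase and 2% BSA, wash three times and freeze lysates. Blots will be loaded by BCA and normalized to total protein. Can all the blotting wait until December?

Notice that we too are trusting a total, which any uninvited contributor will raise. Our version of the selfed eggs and loose sediment is albumin. It would push expression down, and changing carryover could look seasonal. By December, the year's samples would be beyond replacing.

So blot a pilot first. Human adipocytes keep BSA through three washes, and we should suspect that trout cells do too. Divide one batch of fat, isolate with and without BSA, and probe for albumin. Compare yields, since the reassuring human evidence is meagre. If recovery holds, collect all year with no BSA in either digest or washes.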